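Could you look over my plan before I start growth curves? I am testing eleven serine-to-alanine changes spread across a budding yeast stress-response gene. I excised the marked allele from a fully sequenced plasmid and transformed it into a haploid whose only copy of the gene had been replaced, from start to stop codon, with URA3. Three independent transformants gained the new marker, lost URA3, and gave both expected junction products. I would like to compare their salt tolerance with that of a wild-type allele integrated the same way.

Go ahead with the growth curves. Scattered substitutions can disappear during integration when the cell holds a wild-type copy that can serve as a template for recombination or repair, as in a heterozygous deletion diploid. Your recipient is a haploid with the entire coding sequence removed, so that template is absent. Marker exchange and both junctions, together with the sequenced input, are good evidence that the changes entered together. Confirm the strains as you routinely would, then grow all three alongside the matched wild-type integrant, with and without salt.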